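Calcium imaging is meant to tell us how much neurons fire. In mouse hippocampal slices, however, cells that have switched on the gene Fos give less fluorescence per spike than their neighbours, for unknown reasons. Analysing both groups identically probably undercounts those cells' firing in the living animal.

Compression testing is meant to reveal the strength of a gel's protein network. But thick legume suspensions trap air, and heating enlarges the bubbles. The gel can then test soft, probably because of its holes. In both cases, the groups differ in a second property that moves the reading.

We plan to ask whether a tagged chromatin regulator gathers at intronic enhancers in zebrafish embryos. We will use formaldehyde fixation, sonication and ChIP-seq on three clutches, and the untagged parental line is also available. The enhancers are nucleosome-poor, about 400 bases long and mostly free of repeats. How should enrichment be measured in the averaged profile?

These sites differ from their surroundings in physical structure, which could alter the signal with no change in binding. DNA recovered per locus is our equivalent of light per spike or air per gel. Those traits lower a reading, whereas open chromatin probably raises it by breaking up and being recovered more easily. Empty enhancers could thus appear bound.

At intronic CTCF sites in mammalian cells, input chromatin alone can give a two- to threefold bump, even with mappability corrected and with flat IgG and matched sites. To learn whether the fish behave similarly, reserve input before adding antibody and sequence it as deeply as the ChIP. Pair each enhancer with a position-matched control in the same transcript, plot ChIP and input at both, and compare ChIP-to-input ratios with Fisher's exact test. An excess still doesn't prove occupancy. Look for a dip in input, then require the enrichment to vanish with the same antibody in untagged embryos.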